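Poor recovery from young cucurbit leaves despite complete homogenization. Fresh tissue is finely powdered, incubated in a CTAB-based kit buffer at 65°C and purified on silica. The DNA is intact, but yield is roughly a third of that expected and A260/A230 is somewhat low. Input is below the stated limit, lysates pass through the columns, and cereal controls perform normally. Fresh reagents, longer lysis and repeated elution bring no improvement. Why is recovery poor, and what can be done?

The likeliest cause is the 65°C lysis, which can lower recovery from young cucurbit leaves. Heat may dissolve more polysaccharides, which reduce DNA binding to silica. This can happen without blocking the column, and it fits the low A260/A230 and normal cereal controls. I would consider these causes in order.

1. Lysis is too warm. Incubate for 10 minutes at about 25°C, inverting two or three times, then continue as usual. Avoid a cold bench, where CTAB can precipitate. This helps with the Norgen Plant/Fungi kit but is uncertain with other CTAB kits. Keep 65°C for cereals.

2. The lysate is chemically overloaded. The stated input limit does not hold for every species. Use 25 to 30 mg in the full buffer volume, or double the lysis buffer and scale the subsequent reagents to match. Avoid midribs and petioles, and blot away cut-surface sap, which gels readily.

3. DNA is being lost during clearing. CTAB precipitates DNA when salt falls below roughly 0.7 M, and watery tissue dilutes the buffer. More buffer helps here too. Keep the lysate at room temperature unless the kit specifies chilling.

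4. Binding conditions are wrong. Juicy leaves can increase the lysate volume, so measure what you recover, add binding solution in the exact proportion and mix immediately.

The quickest test is to split several frozen powders equally between 25°C and 65°C lysis, comparing yield and A260/A230. If cooler lysis does not help, extract full, half and quarter inputs from one batch of powder. Use constant buffer volumes and measure by fluorescence throughout. Rising yield per milligram and better purity at lower input indicate overload. Alongside, split a cleared lysate and spike one half with a known amount of cereal DNA. Poor recovery of the spike places the loss at the column, while good recovery points to an earlier loss or less starting DNA. Cucurbits have small genomes, so an expectation based on cereals may simply be too high.

If lower input works, pool two or three small preparations. If neither change helps, use conventional 2% CTAB with 1.4 M NaCl and 1% PVP, extract twice with chloroform, and precipitate with 0.6 volumes of room-temperature isopropanol. The high salt keeps much of the polysaccharide in solution. Shading the plants for a day or two before harvest also reduces starch.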